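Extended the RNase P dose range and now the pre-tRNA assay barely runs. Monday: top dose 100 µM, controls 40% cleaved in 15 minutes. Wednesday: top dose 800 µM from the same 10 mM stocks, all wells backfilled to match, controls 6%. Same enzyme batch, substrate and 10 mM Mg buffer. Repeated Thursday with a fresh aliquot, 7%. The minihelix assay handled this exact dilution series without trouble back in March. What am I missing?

It's most likely the DMSO, assuming that's your stock solvent. Reaching 800 µM from 10 mM takes 8%, and backfilling put that in every well, including controls that saw only 1% on Monday. The minihelix result doesn't clear it, because solvent tolerance depends on enzyme, substrate and buffer together. Bacterial RNase P can handle far more than 8% with a minihelix in high magnesium and salt, yet only about 1 to 2% with pre-tRNA in 10 mM magnesium. DMSO may weaken folding or binding when fewer ions are present, but the mechanism is uncertain.

Run a compound-free series at 0, 0.5, 1, 2, 4 and 8% DMSO from one master mix, sampling at 5, 15 and 30 minutes. Include both the backfill bottle and a fresh one.

- If 1% restores about 40% cleavage and 8% gives about 6% with both bottles, solvent concentration is the cause. Adopt the highest level that retains roughly 80 to 90% of the solvent-free rate.

- If only the backfill bottle inhibits, it is contaminated and needs replacing.

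- If even the solvent-free reaction is slow, something else has changed since Monday. Refold fresh substrate and remake the buffer, since you've already tried another aliquot.

To keep the 800 µM top dose, make 40 mM stocks for 2% final DMSO or 80 mM for 1%, solubility permitting. Or dissolve fresh solid at 10 mM in PEG 200, which can be usable at 10% final, and repeat the solvent series with PEG to check. Otherwise, cap the series at 200 µM with your present stocks, provided 2% is tolerated. If you have no powder, you can dry down aliquots and redissolve them in less DMSO. Spin the top doses in assay buffer and look for a pellet, since precipitation at these concentrations can masquerade as inhibition.

Fold the pre-tRNA in magnesium before it meets solvent, and dilute the DMSO into buffer before adding enzyme or RNA to avoid high local concentrations. Keep a solvent-free control in each run, since normalizing to vehicle hides solvent inhibition. I wouldn't compensate with more enzyme or longer incubation at 8% DMSO, because you could be measuring inhibition of a partly unfolded system. For compounds that need the full range and won't concentrate or dissolve in PEG, the minihelix assay is your fallback, though its IC50s may differ widely and it may miss those that act on the tRNA body. Wednesday's and Thursday's curves will need repeating, as 6 to 7% cleavage leaves too little window for reliable IC50s.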